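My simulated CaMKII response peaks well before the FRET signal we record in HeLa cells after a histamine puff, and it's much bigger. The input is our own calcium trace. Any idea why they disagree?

My best bet is that you're comparing different quantities. Assuming your sensor is Camui or similar, it reports conformation over a small FRET range, while the model probably outputs active or phosphorylated kinase. Sum all the open states, including calmodulin-bound and autonomous ones, and scale them to the sensor's range, measured using ionomycin with EGTA and then high calcium. Average over your frame interval too. Scaling only fixes height, but including longer-lived states can also delay the peak.

Next, the model may have too much available calmodulin. In cells, other targets and the overexpressed sensor compete for it, making activation smaller and slower. Add a competing buffer and a realistic sensor concentration. If brighter cells respond less or later, or calmodulin coexpression closes the gap, this is probably the cause.

Third, check the calcium calibration. An overestimated peak greatly inflates such a cooperative response, and dye affinity is often weaker in cells than in vitro. Calibrate in situ, ideally recording a red calcium indicator alongside FRET, because histamine responses vary between HeLa cells and averaging flattens the peaks.

Fourth, if the model calculates fully loaded calmodulin from a Hill or Adair-Klotz equation, it assumes instant loading, which can make the response early and too large. This may matter less for a slow histamine response, so check by running the same trace with on and off rates for each lobe, letting partly loaded calmodulin bind kinase.

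Finally, rates measured at 30 to 37 °C will run too fast for room-temperature imaging, and neuronal phosphatase levels may not suit HeLa. A T286A sensor helps here, since a model that fits it but misses wild type points to the phosphorylation cycle.

Start by normalising both curves to their peaks, aligning them to calcium onset, and rerunning with tenfold less calmodulin and, separately, half the calcium amplitude. That shows which experiment is worth doing first. If a lag survives these changes, fit one first-order sensor delay and test it on a different histamine dose.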